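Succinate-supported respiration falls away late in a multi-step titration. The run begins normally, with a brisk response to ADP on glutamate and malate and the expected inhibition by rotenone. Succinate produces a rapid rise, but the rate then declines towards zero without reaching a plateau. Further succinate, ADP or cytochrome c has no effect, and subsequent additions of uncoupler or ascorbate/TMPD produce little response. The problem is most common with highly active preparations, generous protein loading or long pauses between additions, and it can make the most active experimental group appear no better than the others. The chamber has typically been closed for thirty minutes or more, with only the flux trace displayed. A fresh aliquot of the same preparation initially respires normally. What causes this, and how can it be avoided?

The chamber has almost certainly run out of oxygen. Air-saturated medium holds only about 180 to 200 µM at 37 °C, and succinate quickly uses up what the earlier steps have left. Nothing added afterwards can restore respiration, and the most active samples run out first, which hides real differences between groups.

To confirm this, display the oxygen concentration in an affected run. It will be close to zero where the flux collapses. Reoxygenating should restore the rate, although prolonged anoxia may leave some damage.

To avoid it:

1. Always display concentration alongside flux. Reoxygenate before it falls below about 50 µM with isolated mitochondria or cells, and top up before the fast steps, particularly succinate and ascorbate/TMPD.

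2. Reoxygenate by raising the stopper to leave a gas space while stirring. Close it without trapping bubbles and let the signal settle before reading a rate. If the chamber cannot conveniently be opened, inject small amounts of hydrogen peroxide into medium containing catalase, unless you are also measuring reactive oxygen species.

3. Load less sample. Start by halving the amount, and choose the loading using the most active group. At 100 nmol of oxygen per ml per ten minutes, for example, a chamber has only about fifteen minutes of useful running time.

4. Make each addition as soon as the previous rate is stable. If the protocol is still too long, split it between two chambers or measure complex IV on a fresh aliquot.

5. For permeabilised muscle fibres, keep oxygen at roughly 250 to 400 µM, because diffusion limits their respiration even at air saturation.

Recheck the concentration traces from earlier experiments too. Rates recorded while oxygen was adequate remain usable, but exclude those from the decline onwards, including any succinate peak that never reached a plateau. Repeat those measurements, since dropping only the affected runs would bias the comparison against the most active preparations.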